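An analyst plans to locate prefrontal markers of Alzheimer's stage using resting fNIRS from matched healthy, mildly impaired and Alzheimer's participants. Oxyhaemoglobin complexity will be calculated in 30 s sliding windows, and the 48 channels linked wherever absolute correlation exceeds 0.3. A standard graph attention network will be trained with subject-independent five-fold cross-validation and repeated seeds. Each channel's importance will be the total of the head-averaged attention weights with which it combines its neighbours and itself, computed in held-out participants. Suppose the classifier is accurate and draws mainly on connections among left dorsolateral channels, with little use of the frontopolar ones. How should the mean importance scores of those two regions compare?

Let's follow one channel through the network. In each window, it is linked to whichever channels pass the correlation threshold, plus itself. Each attention head scores those links and applies a softmax across that neighbourhood, so the weights with which the channel combines its inputs sum to one. We average across heads and the total is still one. We then average across windows, participants, folds and seeds, and it remains one.

A dorsolateral channel with twenty informative neighbours therefore scores one, as does a frontopolar channel attending only to itself. The information the classifier uses has disappeared in the sum, however accurate its predictions are.

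We might also worry that attention does not faithfully reflect what the classifier depends on. That can matter when interpreting individual edges, but it cannot affect this comparison, because even perfectly faithful weights would give the same total.

So the two regions will have identical mean importance, equal to one per channel, or the same constant if we sum over layers. Any ranking would reflect rounding error or an implementation problem, such as leaving attention dropout on. Regional totals would simply count channels.

We could instead sum the attention each channel receives from other channels, which can vary, although it also depends on how many links that channel has. To locate what the classifier uses, we should mask each region's features or connections in held-out participants and compare the performance loss with size-matched random masks. That test should favour the left dorsolateral region.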